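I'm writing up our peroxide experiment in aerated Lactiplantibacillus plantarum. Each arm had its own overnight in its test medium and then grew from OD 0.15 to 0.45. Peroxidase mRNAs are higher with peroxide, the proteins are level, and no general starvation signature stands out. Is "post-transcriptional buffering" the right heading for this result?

That heading is premature, because your control may have inherited its peroxidases. Untreated overnights can generate their own peroxide and induce these genes, possibly more strongly than treated ones that cleared their dose. Matched media and a missing starvation signature don't exclude that. A third of your harvested biomass is inherited, and stable proteins far outlast their messages.

Quantify the peroxidases in each overnight, then repeat from precultures held exponential for roughly eight doublings to see whether a protein difference emerges. Meanwhile, report transcript induction without a detectable protein difference after 1.6 doublings, naming carryover as plausible but untested.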